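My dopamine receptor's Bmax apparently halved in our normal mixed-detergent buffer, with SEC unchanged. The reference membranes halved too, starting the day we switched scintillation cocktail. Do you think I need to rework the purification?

No, leave the purification alone. Your reference membranes never went through it, yet they fell by the same amount on the day the cocktail changed. With SEC unchanged too, that points squarely at counting. Assuming you use tritium, a different cocktail can easily halve the counts, and Bmax follows if you use raw CPM or the old efficiency factor.

To confirm it, put equal aliquots of radioligand into the old and new cocktails, using your usual vials, sample volume and filters, if any. Count them in triplicate straight away and again the next morning. If the old cocktail is gone, use a tritium standard of known DPM to measure efficiency in the new one.

If the new cocktail reads steadily at about half, it is an efficiency difference, so check the counting window and run a fresh quench curve. If counts climb overnight, the ligand is leaving the filters slowly, and you should shake the vials and wait for the plateau before counting. If the mixture is cloudy or separates, it cannot hold your aqueous sample, so use more cocktail, around ten volumes per volume of sample, or one designed for aqueous samples. Going back to the old product is the simplest fix if you can get it.

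You can probably rescue the affected data. For a steady efficiency difference, recalculate DPM with the measured value, including the totals used to work out ligand concentration. For slow elution, recount any vials you kept. Scaling to the reference membranes from the same run is a reasonable fallback, provided you record that you did it.

Only if the cocktails count alike under real assay conditions would I look at anything else shared by both samples, starting with the radioligand lot and the specific activity entered in your spreadsheet.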